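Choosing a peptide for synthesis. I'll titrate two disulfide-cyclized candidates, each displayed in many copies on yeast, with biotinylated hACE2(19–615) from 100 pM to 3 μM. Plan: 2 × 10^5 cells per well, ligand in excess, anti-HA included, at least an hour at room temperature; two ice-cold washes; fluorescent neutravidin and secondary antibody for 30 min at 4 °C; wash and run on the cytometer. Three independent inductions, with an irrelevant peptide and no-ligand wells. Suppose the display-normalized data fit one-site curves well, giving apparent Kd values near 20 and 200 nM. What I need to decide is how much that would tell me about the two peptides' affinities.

Many peptide copies per cell raise the possibility of avidity, but that requires a ligand able to bridge them. ACE2(19–615) lacks the collectrin-like domain that drives dimerization and is essentially monomeric. Tetravalent neutravidin arrives only after free ACE2 has been washed away, so it cannot strengthen binding during the titration.

Depletion and equilibration also look acceptable. Roughly 5 × 10⁴ peptides on each of 2 × 10⁵ cells gives about 17 fmol, or 0.2 nM in 100 µL, far below either midpoint. With a plausible association rate of 10⁵ M⁻¹ s⁻¹, even the 20 nM binder would equilibrate with a time constant under ten minutes.

Dissociation during washing and secondary staining could be substantial, particularly for the weaker peptide. However, first-order loss removes the same fraction at every concentration, lowering the plateau without moving the midpoint. Neutravidin crosslinking could favour retention at high occupancy, but good one-site fits argue against a distortion large enough to create a tenfold gap. The top concentration also gives about 94% saturation of the weaker binder, enough to define its plateau.

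The values can therefore be taken as reasonable estimates of monovalent affinity for the displayed peptides, probably within a factor of roughly two or three, and the tenfold difference is a sound basis for ranking them. The 20 nM candidate is the one to synthesize. Its affinity should then be confirmed in solution, since removing the display fusion can shift the absolute value.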